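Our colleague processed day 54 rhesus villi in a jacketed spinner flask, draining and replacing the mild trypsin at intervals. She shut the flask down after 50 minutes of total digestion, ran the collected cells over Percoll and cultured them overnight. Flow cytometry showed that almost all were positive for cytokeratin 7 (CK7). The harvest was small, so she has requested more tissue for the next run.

Before using more tissue, she should digest for longer. With mild trypsin, the abundant, clean trophoblasts can emerge between roughly minutes 50 and 200, with little stroma after Percoll and plating. Her CK7 gate also admits the CK7/vimentin double-positive cells that can dominate early harvests. She should collect five further 30-minute fractions in 0.2% trypsin, process each separately, and score CK7-positive, vimentin-negative events as a percentage of all single cells. Stirring may shift the timing, so she should confirm which fractions reach 90% and yield well before pooling them.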